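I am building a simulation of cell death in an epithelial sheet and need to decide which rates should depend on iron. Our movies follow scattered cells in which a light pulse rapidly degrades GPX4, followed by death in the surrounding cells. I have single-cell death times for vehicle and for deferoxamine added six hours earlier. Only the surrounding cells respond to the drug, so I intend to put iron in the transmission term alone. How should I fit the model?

You need one more experiment before removing iron from initiation. Deferoxamine has poor access to the cell interior, and a six-hour head start does not ensure protection against such a sudden trigger. Your model could mistake a drug's limited reach for biology.

Collect new movies with 100 µM 2,2′-bipyridyl, a membrane-permeable chelator, present from about 30–60 minutes before the pulse onward. Run 0.1% DMSO and 100 µM deferoxamine in parallel. This also checks the effect in your epithelium, which matters because the evidence is sparse and inconsistent between groups.

Assign cells to initiator or neighbor classes before their tags fade. Build a cumulative death curve for each class and compare areas across treatments, using only the period that unilluminated cells tolerate bipyridyl. Make sure GPX4 still disappears, light is harmless without the degron, and 3–5 µM ferrostatin-1 given beforehand protects.

If bipyridyl rescues initiators, let initiation depend on iron and fit it from their death times. Fit transmission from the vehicle and deferoxamine movies, since rescued initiators provide no death to transmit.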